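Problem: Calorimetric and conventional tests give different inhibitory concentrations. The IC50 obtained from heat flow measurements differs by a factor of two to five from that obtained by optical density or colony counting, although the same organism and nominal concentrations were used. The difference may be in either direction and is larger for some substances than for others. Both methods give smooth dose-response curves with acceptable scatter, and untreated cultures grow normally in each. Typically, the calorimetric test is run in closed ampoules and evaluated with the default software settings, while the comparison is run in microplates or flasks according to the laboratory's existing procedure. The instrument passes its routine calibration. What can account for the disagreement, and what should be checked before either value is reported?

The likeliest explanation is that the two tests measure different endpoints under different conditions, so both values may be valid.

Check the evaluation first, since this needs no new experiments. Software may use peak height or total heat, whereas optical density is often read at one fixed time. A substance that only delays growth can look potent in one and harmless in the other. Recalculate both from exponential growth rates over comparable windows. Early rates can miss an effect on a later metabolic phase, so also plot heat flow against cumulative heat and check whether treated and control curves separate later.

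Next, consider oxygen. One millilitre of air supports only about 4 J of aerobic heat, and unstirred cultures can become limited much sooner. Repeat with a smaller fill. If heat per millilitre rises, use that fill or evaluate only the early phase.

Actual exposure may also differ. Volatile substances escape from plates, hydrophobic ones sorb to plastic or seals, and medium and inoculum density alter the free concentration. Match these conditions and measure concentrations where losses are plausible.

The quickest overall check is to split one dosed culture between the calorimeter, identical ampoules in an incubator, and the usual plates or flasks. If conventional readings from the ampoules agree with the calorimetry, the vessel was responsible. If not, suspect the readout, since cells can produce heat without dividing and precipitates add turbidity.

Report any remaining difference as two IC50 values, each with its endpoint, growth phase, exposure time, conditions and confidence interval.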